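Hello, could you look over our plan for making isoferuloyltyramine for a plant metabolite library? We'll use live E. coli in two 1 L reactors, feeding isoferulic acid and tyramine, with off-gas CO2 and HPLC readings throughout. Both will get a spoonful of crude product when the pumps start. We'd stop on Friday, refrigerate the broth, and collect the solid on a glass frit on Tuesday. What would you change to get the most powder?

I'd leave out the crude product and filter on Friday. Unseeded isoferuloyltyramine filters well, so you already have a good route. Adding solid seems helpful because it can remove a spike in dissolved product, but with a closely related amide it can also worsen clogging without sparing respiration or improving the titer. Its effect on your compound isn't known. Four days in the refrigerator can also leave broth hard to filter.

If you want to find out whether seeds help, use your two reactors this way:

1. Seed only one, with a weighed amount, and keep everything else the same.
2. Measure total product in fully dissolved whole broth, and deduct what you added.
3. Stop both together, and straight away time equal volumes through identical frits.
4. Abandon seeds if only that broth is slow. If both flow freely, keep them only for a higher titer. If both block, try an earlier harvest or centrifugation.

Otherwise, run both reactors unseeded, and start early enough in the week to filter as soon as you harvest.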